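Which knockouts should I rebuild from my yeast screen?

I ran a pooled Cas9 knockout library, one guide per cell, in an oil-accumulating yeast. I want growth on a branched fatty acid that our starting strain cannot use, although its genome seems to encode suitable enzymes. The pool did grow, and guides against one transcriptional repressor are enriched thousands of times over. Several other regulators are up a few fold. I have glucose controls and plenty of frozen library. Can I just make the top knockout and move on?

Enrichment in a pool measures growth relative to the other members, and most of yours could not grow at all. A barely growing mutant can therefore earn a spectacular score. With one knockout per cell, you also have no measurement of combinations. One of those minor regulators might repress another stretch of the pathway, so that its removal helps greatly once the main repressor is gone.

Here is what I would do.

1. Thaw more library and screen related fatty acids beside the target and glucose. Include some that the parent uses well and some it uses poorly.
2. Calculate log2(final abundance/initial abundance), centered so that a typical gene is zero. Keep every regulator above 1 on the target with solid statistical support (t above 4, or a comparably strict guide-level test).
3. Promote those that become strong hits on a related acid but not on glucose.
4. Look up their homologs' targets and seek a pair covering complementary steps, such as activation and oxidation. In bacteria you would also inspect adjacent operons, but gene position is less informative in yeast.
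5. Identify pathway enzymes from the acids the parent grows on. A takeover by one mutant can mute their scores on the target.
6. Make three clean deletion strains right away: the top repressor, the best partner and both. This is the step that counts most. The partner alone may show no growth, so waiting for a promising single would mislead you. Leave unsupported hits for later.
7. Run replicated curves with the parent on the target and every related acid. Compare lag, rate and final density, watching for losses on other substrates.
8. If your eventual feed is a mixture, measure each component's depletion. Keep the sole-carbon tests, since one component can induce enzymes for another.

This only works if the pathway is present and repressed. The evidence is limited to one bacterial repressor pair with an unconfirmed mechanism, so treat it as a bet costing two extra strains. If a single does as well, use it.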